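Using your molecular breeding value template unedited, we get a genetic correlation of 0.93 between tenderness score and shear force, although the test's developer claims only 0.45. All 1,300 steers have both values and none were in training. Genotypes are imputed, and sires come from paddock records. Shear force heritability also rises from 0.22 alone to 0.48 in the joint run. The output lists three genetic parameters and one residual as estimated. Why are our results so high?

The likeliest cause is the template's residual structure. A full two-trait model has three residual parameters, so estimating only one suggests that the score's residual variance is fixed near zero and the residual covariance at zero. That treats the score as perfectly heritable through your pedigree, which imputation errors and wrong paddock sires make untrue. The mismatch is forced into the genetic terms, which can inflate both the correlation and the shear force heritability. I wouldn't report either the 0.93 or the 0.48.

To confirm this, look at the residual settings, then run the score alone with its residual free. A heritability well below 1, or a genetic variance in the joint run well above the score's raw variance, points to the constraint. Refit the joint model with both residual variances and their covariance estimated, starting from the single-trait estimates. Shear force heritability should return to around 0.22, and I'd expect the correlation to fall.

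If it stays high, check that contemporary group, slaughter date and breed composition are fitted appropriately for both traits, since group differences can pass for genetic covariance. It is also worth verifying sires with directly genotyped SNPs, or using a genomic relationship matrix if the bulls weren't sampled.

For a quick check that needs no pedigree, correlate score with shear force after adjusting both for fixed effects. The developer's claim predicts about 0.21, whereas your joint fit implies about 0.64. If the full model won't converge, divide that observed correlation by 0.47, the square root of 0.22, and report it as the approximate accuracy, with an interval from bootstrapping sire families.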